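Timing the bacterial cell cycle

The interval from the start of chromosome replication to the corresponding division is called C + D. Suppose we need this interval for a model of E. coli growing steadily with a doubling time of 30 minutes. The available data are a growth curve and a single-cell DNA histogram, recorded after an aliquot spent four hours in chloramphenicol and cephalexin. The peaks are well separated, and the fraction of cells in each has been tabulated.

The interval follows from C + D = τ·log₂(O), where τ is the doubling time and O is mean origins per growing cell. Everything therefore depends on obtaining O correctly.

The available histogram sets only a ceiling on O. Cells nearing initiation can still fire their origins after chloramphenicol has shut down translation, and because these rounds run to completion, the peaks remain well separated. If O is a quarter too high, the interval gains τ·log₂(1.25), or about ten minutes here.

Obtain the model input from a fresh exponential culture given rifampicin at 300 µg/ml with cephalexin at 36 µg/ml. Rifampicin shuts off initiation sooner. After about four hours, confirm that the peaks are discrete and stable, and calculate O = Σ n·f(n), with f(n) the fraction containing n chromosomes.

Experience with the two drugs varies among laboratories, so check the difference on halves of one culture, each with cephalexin, instead of applying a fixed correction. Until then, label any C + D derived from the original data as an upper bound.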